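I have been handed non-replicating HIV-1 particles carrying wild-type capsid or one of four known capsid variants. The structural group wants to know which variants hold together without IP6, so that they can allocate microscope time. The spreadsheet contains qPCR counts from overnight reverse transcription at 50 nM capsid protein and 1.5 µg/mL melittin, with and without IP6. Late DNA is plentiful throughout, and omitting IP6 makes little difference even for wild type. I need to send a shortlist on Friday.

A quick shortlist would call all these capsids stable without IP6, when the assay may be unable to tell them apart. Wild type is my warning. Melittin can admit nucleotides at doses too low to make synthesis depend on IP6, roughly below 2.5 µg/mL at this input. Leftover membrane may be protecting the cores, which calculating the dilution of packaged IP6 would never reveal. The evidence is qualitative and the mechanism unproven, so I need to test our own material.

First, I will confirm that the late signal requires dNTPs, since plasmid carryover would also ignore IP6.

Next, I will hold wild type at 50 nM capsid protein in 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.

The essential step is to run 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6. I will add our original dose and controls lacking melittin or dNTPs. After 16 hours at 37°C, I will measure early and late DNA.

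At each dose, I will divide late copies with IP6 by late copies without it, marking the ratio as a lower bound if the denominator is at the no-dNTP background. I want a dose where the ratio has levelled off high and supplemented yield is still strong, probably near 10 µg/mL. If only the unsupplemented signal falls as melittin rises, that points to inadequate membrane disruption in the original run.

Finally, I will rerun the variants with the same melittin lot and particle input. Contaminating lipid may differ between preparations, so any variant that still does without IP6 gets a higher dose before I believe it. Only those that keep making late DNA while wild type fails will go on the shortlist.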